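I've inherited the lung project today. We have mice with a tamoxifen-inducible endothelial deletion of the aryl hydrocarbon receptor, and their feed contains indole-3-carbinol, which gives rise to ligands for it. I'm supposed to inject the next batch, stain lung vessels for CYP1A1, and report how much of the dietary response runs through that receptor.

If I inject now, CYP1A1 will already be induced. Any that lingers would look receptor-independent, and I can't count on waiting it out. I'll use purified, indole-free feed until staining is low, then give tamoxifen, confirm deletion, and finally restore the supplement. Cre-negative littermates get identical treatment, so their signal should rebound. Comparing each genotype's rise over unsupplemented animals tells me what induction requires, though it won't settle maintenance. I don't know whether carryover matters for this protein, so my first job is checking that withdrawal lowers it and refeeding restores it.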